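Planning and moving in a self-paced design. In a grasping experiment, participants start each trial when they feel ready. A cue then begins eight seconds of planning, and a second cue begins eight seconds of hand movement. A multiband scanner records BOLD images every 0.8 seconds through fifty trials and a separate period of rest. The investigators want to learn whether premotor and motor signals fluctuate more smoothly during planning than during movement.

Data of this kind accumulate as scattered fragments, here ten samples per phase per trial. Estimating a Hurst exponent requires joining them, which generally yields a higher value than the continuous task recording, close to that of fragmented rest. The continuous recording is therefore a misleading baseline.

The remedy is to construct three matched series per region. Two contain the fifty cue-aligned planning or movement fragments in their original order. The third contains fifty shuffled ten-sample fragments of rest.

Each series is demeaned, cumulatively summed and quadratically detrended in windows of s points. Its root-mean-square residual, averaged over sessions, follows F(s) ∝ s^H. Obtain H from a small-scale interval that is linear on logarithmic axes for all three series. Interpret differences among the three within each region, because pooling regions can erase them.

These contrasts describe short-scale structure only. The size of the upward shift is uncertain with self-paced timing, so check it against the continuous run, also refitting that run over the same interval to see how much the fitting range contributes.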